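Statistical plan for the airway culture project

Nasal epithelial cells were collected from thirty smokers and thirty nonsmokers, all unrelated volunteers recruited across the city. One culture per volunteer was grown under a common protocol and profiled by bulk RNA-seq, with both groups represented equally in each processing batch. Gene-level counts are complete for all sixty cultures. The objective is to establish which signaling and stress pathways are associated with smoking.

Enrichment will be tested by conventional GSEA with phenotype permutation. That procedure can yield spurious sets when nearly identical replicates, such as wells of one cell line, let gene scores escalate with read count. Here each culture represents a separate volunteer, and variation between people, typically a dispersion above 0.1, removes that concern.

We will accordingly use median-of-ratios normalized counts, default signal-to-noise ranking and 1,000 permutations of smoking status, which keep gene correlations intact. Pathways below a 5% false discovery rate will be reported with their leading-edge genes.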